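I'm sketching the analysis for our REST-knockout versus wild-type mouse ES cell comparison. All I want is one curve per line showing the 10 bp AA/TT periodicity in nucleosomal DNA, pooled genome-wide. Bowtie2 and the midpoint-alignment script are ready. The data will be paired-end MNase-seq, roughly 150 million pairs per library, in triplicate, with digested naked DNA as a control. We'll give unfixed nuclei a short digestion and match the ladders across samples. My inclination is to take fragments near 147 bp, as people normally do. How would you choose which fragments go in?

For a 10 bp oscillation to survive averaging, fragment midpoints need to fall within a few bases of the true dyad reasonably often. A 170 bp fragment carries over 20 bp of linker, divided between its ends in an unknown way, so its midpoint can easily be half a helical turn off. Much shorter fragments may be asymmetrically trimmed nucleosomes or other protected particles. Fragments near 147 bp are the likeliest to have both ends at the core boundary, which favors your instinct.

The short digestion does mean that your mononucleosome peak may sit above 147 bp, leaving only a minority in a narrow window. But even one percent of 150 million pairs is 1.5 million fragments per library, which is ample for a pooled dinucleotide curve. You would miss the discarded reads if you were positioning individual nucleosomes, but you aren't.

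That minority will also be somewhat selected, because MNase prefers AT-rich DNA and trims some nucleosomes sooner than others. Matching the ladders makes that selection comparable between the lines, and the triplicates will show how much preparation differences move the curve. The enzyme's cutting preference leaves its strongest mark at the fragment ends, and your naked DNA, passed through the same analysis, shows what cutting and size selection produce without histones.

Unfixed nucleosomes could slide toward favorable sequences during preparation, but a short digestion limits the opportunity, and both lines get the same handling. Mixing odd and even fragment lengths adds only a half-base ambiguity to the midpoint, which is negligible against a 10 bp period. Neither justifies a more elaborate selection. The two curves may well look almost identical, since REST sites account for a tiny share of nucleosomes, but that would be a legitimate answer to the genome-wide question you are asking.

I would take properly paired, confidently mapped fragments of 145 to 149 bp, use that same window for every library, and feed them to the midpoint script you already have. The usual choice suits this analysis.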